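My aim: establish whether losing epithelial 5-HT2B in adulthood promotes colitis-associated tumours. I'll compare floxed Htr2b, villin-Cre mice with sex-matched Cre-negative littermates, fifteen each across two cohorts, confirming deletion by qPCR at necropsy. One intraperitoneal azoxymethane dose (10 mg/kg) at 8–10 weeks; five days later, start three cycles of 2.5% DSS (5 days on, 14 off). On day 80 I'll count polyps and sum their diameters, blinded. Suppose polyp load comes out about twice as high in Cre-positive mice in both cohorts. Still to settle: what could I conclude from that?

I need to ask what separates my groups besides receptor signalling in adulthood. Ordinary villin-Cre becomes active around embryonic day 12.5, so my knockouts will have formed their crypts, acquired their microbiota and matured their mucosal immunity without epithelial 5-HT2B. Their littermates won't share that history, so it doesn't cancel.

Could that plausibly produce a twofold difference? Serotonin influences epithelial growth, and a modest lasting change in crypt proliferation or barrier function could be amplified through azoxymethane and three rounds of injury. I have no evidence that this happens, but nothing here separates it from an ongoing requirement for the receptor. A second cohort repeats the same history, and necropsy qPCR confirms deletion without dating it.

Only one group carries Cre, too. That seems a smaller concern, since villin-Cre alone is generally well tolerated and is unlikely to double polyp load.

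I could conclude that epithelial Htr2b deletion from embryonic life increases polyp burden in this model, with histology needed to confirm that the polyps are tumours. I couldn't conclude that losing the receptor in adulthood does so. For that I need floxed villin-CreERT2 mice, induced as adults, with tamoxifen also given to Cre-negative littermates. I would confirm deletion and allow a washout of a few weeks before azoxymethane. If the twofold increase persisted, it would support the adult claim.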